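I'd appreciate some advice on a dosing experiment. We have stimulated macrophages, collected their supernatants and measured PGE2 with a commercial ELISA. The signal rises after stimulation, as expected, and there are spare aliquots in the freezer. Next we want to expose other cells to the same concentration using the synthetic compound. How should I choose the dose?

Base it on isotope-dilution LC-MS/MS. Your ELISA tracks relative prostaglandin output but may exaggerate PGE2 itself, probably by also detecting other cyclooxygenase products. Ask a facility to add 2–3 ng PGE2-d4 per mL before extraction, resolve PGE2 from PGD2 chromatographically, and convert the PGE2/PGE2-d4 area ratio to nanograms with a standard curve. Divide by the original sample volume to obtain your dose, with 1 ng/mL equaling 2.84 nM. Findings differ among laboratories, so compare both methods on paired aliquots to see whether your kit reads high.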